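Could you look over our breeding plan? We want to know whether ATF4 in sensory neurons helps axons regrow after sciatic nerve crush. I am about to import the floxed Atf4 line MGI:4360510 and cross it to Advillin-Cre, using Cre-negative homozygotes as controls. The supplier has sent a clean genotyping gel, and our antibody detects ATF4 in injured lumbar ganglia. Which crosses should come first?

Hold the order. That allele has been reported to behave as a null without Cre, because its cassette damages the first splice donor. Your groups could regenerate equally simply because neither makes ATF4. This rests on a single colony, so here is how to check the stock.

First, request DNA, tissue and any wild-type comparisons from the supplier. Sequence across both insertions, paying particular attention to the end of exon 1.

If you still import, intercross heterozygotes without Cre. Compare the homozygote fraction at weaning with 25%, and watch for small eyes, low weight and deaths.

Most importantly, blot injured ganglia from Cre-negative homozygotes beside injured wild-type littermate ganglia. Uninjured tissue could look blank in both. Verify injury with an ATF4-independent marker, correct for background and loading, and divide the homozygote signal by the wild-type signal. If the wild type is blank too, fix the assay.

I expect a ratio near zero, which would leave the line useful only as a whole-body knockout. For your neuronal question, budget for a different, validated allele or neuron-targeted knockdown.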